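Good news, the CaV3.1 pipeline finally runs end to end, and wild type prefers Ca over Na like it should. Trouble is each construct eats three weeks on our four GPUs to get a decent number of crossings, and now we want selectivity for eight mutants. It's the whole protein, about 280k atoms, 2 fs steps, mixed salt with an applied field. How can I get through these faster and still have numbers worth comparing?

I'd cut the system down to the pore domain and use hydrogen mass repartitioning with 4 fs steps. Keep S5, S6, the P-loops and the extracellular loops from all four repeats, with light backbone restraints on the outer helices and gate, leaving the filter free. Reaching 100,000 to 120,000 atoms should give roughly four to five times the throughput overall, or under a week per construct. Mutations outside the pore will still need the full protein.

Run one independent replica per GPU, which usually beats spreading a job across four. Validate the smaller wild type against your existing ratio and filter occupancy first, and rescale the field to the new box height to preserve the voltage.

Keep salt, voltage and ion parameters identical throughout, and run to a target count. The rarer ion sets your precision: 25 sodium and 100 calcium crossings give about 22% standard error on the ratio, enough to resolve roughly twofold differences between constructs. Screen all eight briefly, then extend the interesting or ambiguous ones, checking the scatter between replicas.

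Higher voltage adds events, but aim for about 100 mV or less (field times box height, times any charge-scaling factor). Selectivity depends on calcium blocking sodium, and in simulations even 200 mV can erase it, hiding differences between mutants. The threshold for CaV3.1 is uncertain, so if you run higher, check wild type and key mutants at 100 mV and report those ratios separately.

If sodium crossings are limiting, raise its share of the mixture for every construct, including wild type. For mutants that barely conduct, umbrella sampling is a better use of time, provided you run wild type the same way.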